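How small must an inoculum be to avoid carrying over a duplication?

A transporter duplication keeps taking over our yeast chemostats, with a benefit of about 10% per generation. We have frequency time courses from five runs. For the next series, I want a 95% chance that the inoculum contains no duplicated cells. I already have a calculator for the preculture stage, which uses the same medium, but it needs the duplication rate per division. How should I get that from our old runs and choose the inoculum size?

Most people would fit Wright–Fisher at the appropriate effective population size and paste its rate into the calculator. With your selection strength, that rate tends to be three to five times too large, although the fitness estimate and fitted curve look fine. You would overpredict carryover and choose a needlessly small inoculum. Even the lower credible limit may be too high.

Get the input this way instead:

1. Simulate your old runs from inoculation, including nutrient balance, Monod growth, competing beneficial mutants, and random division, mutation and washout.
2. Infer the duplication rate and benefit separately for each run using that simulator.
3. Check that the fitting recovers known parameters from synthetic chemostat runs.
4. Pass posterior rate samples through your calculator, and choose the largest inoculum whose average probability of being duplication-free reaches 95%.

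If you cannot simulate yet, divide the Wright–Fisher estimate by four, its lower bound by five and its upper bound by three. Mark this as approximate, since support comes from a narrow range of conditions. Leave some margin either way, because chemostat-derived rates still lack direct confirmation.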